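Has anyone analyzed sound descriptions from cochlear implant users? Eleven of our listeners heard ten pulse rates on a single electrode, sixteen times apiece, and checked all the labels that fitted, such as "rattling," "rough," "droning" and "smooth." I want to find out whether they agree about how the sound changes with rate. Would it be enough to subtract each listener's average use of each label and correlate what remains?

Each check mark arises in two stages: a listener hears something, then translates it into their own preferred labels. Two listeners can hear a shift at the same rate while one moves from "rattling" to "droning" and the other from "rough" to "smooth." Your correlation would find little in common. Subtracting averages removes overall fondness for a label, but those shifts still involve separate labels.

Let each listener's responses define how far apart the rates are. Using audible trials only, find the proportion of times each label was checked at each rate. Take the Euclidean distance between the label profiles of every two rates, giving 45 distances per listener with no self-comparisons. Now correlate those lists between listeners and average the Pearson coefficients. Your original calculation can accompany this as a measure of common vocabulary.

For uncertainty, jackknife whole listeners. To assess noise, correlate distances from random halves of a listener's trials and estimate reliability as 2r/(1+r). If the rates split into two obvious groups, check agreement inside each as well.

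A high score shows a shared pattern of similarities, without proving that people hear the same sound. The technique has a thin track record, so consider checking it against listeners' direct ratings of pairs.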